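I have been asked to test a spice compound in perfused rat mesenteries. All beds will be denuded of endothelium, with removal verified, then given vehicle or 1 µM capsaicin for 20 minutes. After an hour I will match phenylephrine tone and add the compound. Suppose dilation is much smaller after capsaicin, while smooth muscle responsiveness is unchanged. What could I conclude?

This is attribution by subtraction, so I should ask what else the treatment reaches. I remember that aminooxyacetate, meant to stop bacterial sulfide production, can raise it instead, probably by also inhibiting enzymes that consume sulfide.

With capsaicin, the extra victim is endothelial nitric oxide (NO). Released CGRP nearly wipes out its stimulated production within an hour, and prostanoids hide the loss from an ordinary acetylcholine test. In intact beds I would need a separate NO test.

But that requires an endothelium, and neither of my groups will have one. Loss of endothelial NO cannot explain a difference between them. I will run the comparison as written, and read a smaller dilation as evidence that sensory nerves contribute in denuded beds.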